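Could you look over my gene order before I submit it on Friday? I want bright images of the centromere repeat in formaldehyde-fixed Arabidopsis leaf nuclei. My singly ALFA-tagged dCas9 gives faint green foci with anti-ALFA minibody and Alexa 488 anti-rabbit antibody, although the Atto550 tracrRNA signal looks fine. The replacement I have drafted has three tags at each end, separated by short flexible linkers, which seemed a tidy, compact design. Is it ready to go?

A quick trial of that draft would look like a success while hiding the fact that you had given up about half the available signal. It should beat your single tag, but with your antibodies brightness keeps climbing almost proportionally up to twelve tags in total.

First, change the order to six ALFA tags at each end of dCas9, with a histidine tag last. Keep five-residue glycine-serine linkers between the copies, though you should expect no measurable brightening from them. The gain comes mainly from copy number.

Do not double the arrays again. Twelve at each end stains more weakly and produces more background.

When the protein is purified, run it beside your original at equal concentration, with a no-guide slide. In 25 to 50 nuclei each, compute (green foci − green background) / (red foci − red background), reading background from the nucleoplasm between foci. Expect roughly five times the single-tag value. Also check raw brightness, since the ratio can mask weak DNA binding.

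The evidence for this layout is slim, so let your own slides confirm the improvement.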